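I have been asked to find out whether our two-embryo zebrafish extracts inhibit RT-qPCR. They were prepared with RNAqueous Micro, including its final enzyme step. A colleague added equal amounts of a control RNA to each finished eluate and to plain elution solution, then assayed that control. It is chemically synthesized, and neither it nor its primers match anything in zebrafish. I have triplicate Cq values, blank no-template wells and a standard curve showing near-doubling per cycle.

Seeing this kit with so few embryos makes me think of genomic DNA. Its DNase can leave some behind, occasionally even after a further digest. That matters when primers can amplify the genome as well as cDNA. For endogenous expression, I would favor RNeasy Plus Micro with its gDNA Eliminator column and look for residue by qPCR of a multicopy repeat without reverse transcription.

Here, though, the target has no zebrafish counterpart, so leftover embryo DNA offers no template for it. Chemical synthesis also means that no transcription template came along with the control. Changing kits or adding a repeat assay would not help answer this question.

I will do the usual comparison. For each extract, I will average the triplicates and calculate ΔCq = Cq in eluate − Cq in plain solution. Relative signal is about 2^(−ΔCq), so a one-cycle delay means roughly half the expected signal. Differences within replicate scatter indicate no detectable inhibition. If an extract is consistently late, I will dilute it, add the same amount of control, and see whether the delay shrinks.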